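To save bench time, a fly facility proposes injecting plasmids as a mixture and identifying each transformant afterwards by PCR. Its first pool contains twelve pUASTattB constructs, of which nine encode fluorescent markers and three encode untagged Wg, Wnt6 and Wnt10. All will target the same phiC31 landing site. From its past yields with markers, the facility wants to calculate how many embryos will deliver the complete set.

A founder must hatch, mature, breed and transmit an insertion. For N embryos, the expected number of founders for one construct is therefore

F = N × h × s × f × t,

where h is the fraction hatching, s the fraction of larvae reaching adulthood, f the fraction of adults that are fertile, and t the fraction of those transmitting that construct.

Solving for N from marker yields assumes that s is independent of the insert. Yet these Wnts can be lethal without Gal4, presumably through basal hsp70 activity. Every embryo receives the mixture, so all twelve constructs share the risk. As s approaches zero, the required N grows without limit, and dilution or cooling may not restore s.

The design must therefore protect s. Build the set from the outset in an attB UAS backbone with flanking gypsy insulators, which can permit Wnt line recovery.

Toxicity is inconsistent across labs, at least for Wg, so measure s before pooling. Inject each Wnt separately beside a marker, and divide adults by larvae. Calculate N if the ratios are comparable, and redesign any construct that falls far below the marker.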